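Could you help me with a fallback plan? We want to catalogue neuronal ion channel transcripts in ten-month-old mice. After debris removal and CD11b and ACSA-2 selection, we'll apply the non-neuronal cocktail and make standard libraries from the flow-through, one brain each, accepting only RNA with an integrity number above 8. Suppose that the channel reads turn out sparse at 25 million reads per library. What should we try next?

Most people would blame degraded RNA, but your integrity cutoff makes that unlikely. I'd look instead at the fact that nothing in the workflow actually selects a neuron. When you enrich by taking other things away, whatever is weakly tagged stays with the product and takes a share of the measurement. In your libraries, stray cells would consume reads and make neuronal channels seem scarcer than they are. Deeper sequencing would then add those cells' own channels to your catalogue.

Although this cocktail can give 90% purity or more, it can leave plenty of endothelial cells or oligodendrocytes in adult preparations. Results differ among laboratories, and nobody knows why, so test your fraction, ideally before making any libraries. Compare Pecam1, Cldn5 and Olig2 with Map2 by RT-qPCR.

If endothelium is present, split a suspension and give one portion 10 µL of CD31 MicroBeads together with the 20 µL of anti-biotin beads. That dose is only a starting point. Ct(Cldn5) minus Ct(Map2) should rise, with each cycle representing roughly a halving of relative endothelial signal. If oligodendrocytes are present, try removing them with anti-O4 beads before the cocktail goes in.

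Measure recovery as well, since it ranges from around 24,000 cells to over 450,000 across protocols. With less than about 100 ng of RNA, move every sample to one low-input method, accepting that the rarest channels may still be missed.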